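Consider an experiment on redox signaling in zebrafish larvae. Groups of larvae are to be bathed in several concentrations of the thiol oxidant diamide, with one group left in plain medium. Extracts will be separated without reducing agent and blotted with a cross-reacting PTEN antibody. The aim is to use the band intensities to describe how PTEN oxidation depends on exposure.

The oxidized-to-total ratio reads low if oxidized protein is poorly detected. This occurs with one PTEN monoclonal in S-nitrosocysteine-treated rat smooth muscle cells, but other systems need their own test. Split every extract, including controls, and treat one part with DTT. Blot equal loads together and normalize to total protein, never summed PTEN. If the summed bands without DTT match the DTT signal at every dose, retain the ratio. If they fall short and DTT restores the control level, report loss of the reduced band, 1 − treated/untreated, as an oxidation index.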